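Dear student,

How can a protein seem to dwindle when none has been lost? Grind worms without detergent, spin out the debris, and membrane-bound proteins go down too. If a mutant sends more of one into that pellet, a blot of the liquid suggests that it makes less.

Something similar happens when aortic proteoglycans are purified by their charged sugars. Cleaved ends without sugars leave the column early and are underrepresented in the fraction analysed. Both experimenters shape their answer by choosing a tube. Now consider your project.

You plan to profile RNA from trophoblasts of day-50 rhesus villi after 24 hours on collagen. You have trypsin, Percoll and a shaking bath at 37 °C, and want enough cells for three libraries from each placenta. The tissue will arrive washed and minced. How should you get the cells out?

Serial digestion will also make you choose among tubes, and populations that come free at different speeds will be unevenly shared among them. Your digests resemble the column fractions, and the undigested tissue the worm pellet. Keep only the customary first three, and your "trophoblast" profile could come largely from unidentified cells bearing both cytokeratin 7 (CK7) and vimentin.

Which tubes to save has to be learned by experiment. The limited evidence favours rounds 4–8, which are far richer in cells and over 90% pure after Percoll and plating, with hardly any stroma.

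Give ten unshaken minutes in 0.1% trypsin, ten in 0.2%, and then thirty shaken minutes in 0.2%. Leave those harvests out. Repeat the last treatment five times, adding serum to 10% to each supernatant. Pool and filter these, spin for 20 minutes on 30%/65% Percoll, and plate the washed interface cells. Before making libraries, check that a spare well is at least 90% CK7-positive and vimentin-negative.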